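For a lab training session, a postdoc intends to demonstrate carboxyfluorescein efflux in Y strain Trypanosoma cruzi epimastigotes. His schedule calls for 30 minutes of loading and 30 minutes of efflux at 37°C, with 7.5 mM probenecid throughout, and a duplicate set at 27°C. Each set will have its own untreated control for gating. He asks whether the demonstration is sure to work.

He has good reason to expect a clear result. With this strain, stage and dye, probenecid sends roughly a third to a half of the population into the retaining gate at 37°C, whereas the response at 27°C is small enough to overlook. No single run is guaranteed, and he should not assume that the dose is harmless at 37°C, so the warm tubes need a dead-cell stain. With that addition, he should proceed as scheduled and build the demonstration around the 37°C samples.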